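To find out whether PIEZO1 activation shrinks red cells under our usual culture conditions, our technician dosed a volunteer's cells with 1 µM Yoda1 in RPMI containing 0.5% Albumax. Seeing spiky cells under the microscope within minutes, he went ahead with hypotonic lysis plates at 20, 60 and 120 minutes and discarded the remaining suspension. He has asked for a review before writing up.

The series ended too soon to answer his question. Shape changes long before hydration does in RPMI/Albumax: expect lysis curves to track vehicle for around 3 hours and separate at about 6. That onset is only lightly documented, so he should locate it in his own cells.

He should rerun with harvests at 0.5, 3, 6 and 24 hours, keeping matched vehicle throughout. He also needs an aliquot given identical dosing in saline with 2 mM calcium. It should shift toward lower tonicity within 30 minutes, confirming that the compound is active.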